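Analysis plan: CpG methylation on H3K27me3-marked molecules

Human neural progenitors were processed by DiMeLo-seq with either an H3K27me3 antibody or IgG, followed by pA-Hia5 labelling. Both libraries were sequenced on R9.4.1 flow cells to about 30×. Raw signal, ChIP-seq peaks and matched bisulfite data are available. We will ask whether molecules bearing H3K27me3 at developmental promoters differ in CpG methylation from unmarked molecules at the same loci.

Nanopore current reflects several bases at once, so a methylated adenine changes the signal of a nearby CpG. On heavily labelled DNA, CpG calls from Megalodon's all-context model can be little better than guessing. Hidden Markov model callers retain nearly all their accuracy, even without modelling 6mA. Because our two groups of molecules differ in labelling, the CpG caller is the most consequential choice in this plan.

1. Reads will be basecalled with Guppy's standard high-accuracy model and aligned with minimap2.
2. CpGs will be scored by running `nanopolish index` followed by `nanopolish call-methylation`. The score is the log-likelihood ratio, LLR = ln[P(signal | methylated) / P(signal | unmethylated)].
3. Scores of at least 1.5 will count as methylated, and scores of −1.5 or below as unmethylated. The rest will be omitted from methylation fractions. Closely spaced CpGs will share a call.
4. Adenine methylation will be scored separately with nanoHiMe in windows of about 50 bp, because shorter windows sacrifice accuracy. Individual adenines will not be resolved.
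5. We will vary the 6mA cutoff from a stringent initial LLR of 32. At each value, we will divide the fraction of positive windows within peaks in the antibody sample by that in IgG, and choose a cutoff that balances this ratio against sensitivity.
6. Calls will be linked by read identifier and position, allowing marked and unmarked molecules to be compared at each promoter.

Validation against bisulfite data will use correlations and mean signed differences, calculated separately within and outside labelled domains. A good genome-wide correlation could conceal local errors, and we will not assume their direction.

Support for this choice of callers is narrow and confined to R9.4.1. Any substitute will first be checked for CpG accuracy on amplified DNA given no enzyme, M.SssI, Hia5 or both.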